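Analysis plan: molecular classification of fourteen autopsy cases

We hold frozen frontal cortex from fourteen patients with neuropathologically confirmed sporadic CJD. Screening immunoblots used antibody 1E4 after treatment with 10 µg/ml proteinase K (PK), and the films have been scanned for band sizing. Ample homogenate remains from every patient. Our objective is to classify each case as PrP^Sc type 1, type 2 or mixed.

All cases will start as unclassified, whatever the scans show. Under the screening conditions, 1E4 can display a 19 kDa unglycosylated band from type 1 or from largely PK-sensitive abnormal PrP. Underdigestion can thus lower the apparent size by about 2 kDa, the whole distance between the types. Classification will rest on the band that survives above 25 µg/ml.

1. We will divide each homogenate into equal aliquots and incubate them with 0, 5, 10, 25, 50 and 100 µg/ml PK at 37 °C for one hour.

2. Known type 1, known type 2 and non-CJD cortex will undergo identical treatment. Parallel membranes will receive 1E4 and 3F4.

3. Before examining patient lanes, we will identify the doses at which the type 1 control is 21 kDa, the type 2 control is 19 kDa and the negative is blank. Only those doses, probably 50 and 100 µg/ml, will count. A run without such a dose will be repeated.

4. A lasting 21 kDa band will be scored as type 1, even if it replaces an earlier 19 kDa band. A lasting 19 kDa band confirmed by 3F4 will be scored as type 2. We will suspect a mixture only when both last.

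5. Cases that fade near 25 µg/ml and are negative with 3F4 will receive neither type. We will investigate PK-sensitive PrP^Sc by PRNP sequencing, immunohistochemistry and phosphotungstate enrichment with and without PK, against non-CJD tissue. A five-step 1E4 ladder will prompt assessment for variably protease-sensitive prionopathy.

6. Every report will state the band size, antibody and digestion conditions.

The low-dose shift is documented in very little material, and its frequency is unknown. Since enzyme activity, buffer and tissue load may move the threshold, our controls will take precedence over nominal concentrations.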